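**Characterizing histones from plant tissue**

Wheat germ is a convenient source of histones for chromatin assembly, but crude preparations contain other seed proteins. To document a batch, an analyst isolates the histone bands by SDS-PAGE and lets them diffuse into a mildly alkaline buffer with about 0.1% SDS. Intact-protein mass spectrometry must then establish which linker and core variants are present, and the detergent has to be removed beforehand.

Such eluates should be precipitated with trichloroacetic acid (TCA). Conventional acetone precipitation can make a sound batch appear to lack H1 and to contain extra variants spaced 98 Da apart. The added masses are attributed to reactive products of acetone condensation in base, and they can arise even with cold, brief incubations.

One volume of 100% (w/v) TCA is added dropwise to three volumes of eluate. After 30 minutes on ice, the protein is collected at 10,000 × g for 10 minutes at 4 °C. Acetone is reserved for washing the now acidic pellet, in two ice-cold 500 µL portions, each followed by a cold 5-minute spin at 16,000 × g. The pellet is air-dried for 20 minutes, dissolved in 100 µL of LC-MS water, and vacuum-dried before 50 mM ammonium acetate, pH 9, is added.

Performance with plant histones is not well established. A reference mixture of all five families should be examined before and after processing for H1 retention, H4 loss and new satellites. Because recovery favors H1, family ratios require correction.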